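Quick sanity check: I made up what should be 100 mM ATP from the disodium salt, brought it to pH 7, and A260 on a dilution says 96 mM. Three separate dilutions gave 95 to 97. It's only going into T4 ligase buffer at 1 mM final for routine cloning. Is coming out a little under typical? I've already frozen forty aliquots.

Yes, that's typical, and your aliquots are fine. Disodium ATP carries a variable amount of water, so weighing it often leaves you a few percent short, and 4% is also within ordinary pipetting and spectrophotometer error.

Your buffer will contain 0.96 mM ATP, which T4 ligase won't distinguish from 1 mM. Write 96 mM on the box and use it as a 100 mM stock.

Keep the aliquots at −20 °C, and freeze the finished ligase buffer in small portions too, since its ATP and DTT deteriorate with repeated thawing.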